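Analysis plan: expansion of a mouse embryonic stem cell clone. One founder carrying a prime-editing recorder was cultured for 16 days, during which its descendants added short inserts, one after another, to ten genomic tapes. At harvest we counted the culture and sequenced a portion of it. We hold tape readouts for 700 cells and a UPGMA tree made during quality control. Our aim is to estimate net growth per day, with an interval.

Tape edits are ordered and permanent, so an ancestor can carry only the leading edits common to all its descendants. Cells misplaced by clustering therefore force nearly blank ancestors, which probably drags divisions toward day zero. Because re-dating a frozen UPGMA topology with an editing model can more than double inferred growth, we will let the topology move.

1. We will infer topology and times jointly with SciPhy in BEAST 2, using per-tape editing rates, unequal insertion probabilities and an origin fixed at 16 days.
2. If computing time runs short, we will multiply every branch of an order-aware UPGMA tree by 16/root height and fit a birth-death-sampling model to those times. That interval will omit tree uncertainty.
3. We will estimate the sampling fraction. Fixing it at 700/N, where N is the harvest count, can bias growth and will serve only as a comparison.
4. We will report r = birth rate − death rate with its interval.

Evidence for this ranking of methods is thin, so we will check every fit by comparing exp(16r) with N and ln(2)/r with the line's known doubling time.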